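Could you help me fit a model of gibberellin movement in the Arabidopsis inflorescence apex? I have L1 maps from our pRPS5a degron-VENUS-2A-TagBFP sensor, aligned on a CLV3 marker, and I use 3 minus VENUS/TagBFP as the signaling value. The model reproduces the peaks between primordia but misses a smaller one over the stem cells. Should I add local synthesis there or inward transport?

First find out how much of that central peak needs explaining. Your cassette produces a lower central ratio even with the degron removed, and subtracting from 3 turns that dip into a peak. Either new term could end up fitting a property of the reporter.

1. Grow a matching nondegradable line, confirm meristem expression in the generation you will use, and image it alongside the sensor.
2. Divide each control's L1 ratios by its peripheral median. Register on CLV3 and primordia, then average into B(x), with bins fine enough to resolve the stem cells.
3. Rebuild your target as 3 − R/B(x), where R is the sensor ratio, checking that 3 still exceeds every ratio. This adjustment is reasoned but unvalidated, and it assumes the same multiplicative bias in both lines.
4. Compute raw center/periphery values per plant, and bootstrap the sensor mean divided by the control mean.

Add a central mechanism only if that quotient is clearly below one, and fit it to the corrected peak. Before choosing synthesis or transport, check concentration with a FRET sensor, because receptor abundance also affects degradation.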